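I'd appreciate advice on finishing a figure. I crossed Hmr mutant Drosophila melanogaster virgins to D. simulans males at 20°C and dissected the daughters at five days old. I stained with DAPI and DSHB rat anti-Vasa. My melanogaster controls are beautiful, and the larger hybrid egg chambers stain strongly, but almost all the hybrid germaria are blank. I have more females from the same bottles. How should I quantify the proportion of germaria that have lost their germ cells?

Blank germaria ahead of bright older chambers, with that particular antibody, are just what you could see with germ cells still present. The rat monoclonal recognizes Vasa from melanogaster but not from simulans. In this hybrid, simulans Vasa is the only kind detectable in germaria and stage 2–3 chambers. Your controls and larger chambers contain melanogaster Vasa, so they cannot validate the blanks.

Dissect the remaining females and score them with a rabbit polyclonal that you have shown to label germaria of both parents. Try 1:500 following a 30-minute fix in 3.7% formaldehyde, and set the gain on hybrid germaria, which may be faint.

Keep the rat antibody in a second channel. Its error has no established size, so record what fraction of rabbit-positive germaria it misses. Check those still blank with Traffic jam and alpha-spectrin, looking for somatic cells without any spectrosomes or fusomes.

Plot occupied germaria over total scored, giving the antibody and ovary selection criteria. Many will probably be truly empty, but your current images establish only a lack of detectable melanogaster Vasa.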